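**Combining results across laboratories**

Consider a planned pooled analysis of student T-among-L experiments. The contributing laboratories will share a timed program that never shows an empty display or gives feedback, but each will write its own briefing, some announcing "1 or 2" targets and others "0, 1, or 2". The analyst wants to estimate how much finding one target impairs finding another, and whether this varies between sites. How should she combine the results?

The impairment score has two movable parts: a baseline, P(easy alone) × P(hard alone), and the rate of finding both, which is subtracted from it. Students promised a target search longer when empty-handed and reach higher baselines, yet find pairs about as often. Their scores can be roughly three times as large, probably owing to the wording. Pooling scores alone could therefore make some sites look falsely poor on pairs.

Agree on one briefing and publish it. Where briefings must differ, pool within each wording, and compare baselines and pair accuracy separately before interpreting site differences.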